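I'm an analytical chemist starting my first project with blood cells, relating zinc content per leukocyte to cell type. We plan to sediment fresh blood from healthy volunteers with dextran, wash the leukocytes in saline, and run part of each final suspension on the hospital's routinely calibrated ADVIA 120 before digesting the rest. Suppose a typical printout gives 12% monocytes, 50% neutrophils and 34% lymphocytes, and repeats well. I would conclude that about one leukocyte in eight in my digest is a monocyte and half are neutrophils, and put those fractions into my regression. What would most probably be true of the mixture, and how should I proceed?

Healthy blood usually has around 4 to 8% monocytes, so a typical value of 12% across volunteers makes me pause. Could the preparation have enriched them? Dextran mainly removes red cells, and monocytes tend to be lost by sticking to tubes during washing, so a doubling seems unlikely. Sampling the final suspension already accounts for such losses, and good repeatability makes counting noise small. Neither tells me that the cells are correctly named.

The ADVIA 120 builds its differential largely from light scatter and peroxidase staining. Neutrophils are large and strongly stained, monocytes are large and more weakly stained, and lymphocytes are small and unstained. Its chemistry and classification are designed for whole blood, whereas these cells have been through dextran and centrifugation and have lost their plasma. If handling releases some peroxidase, or the changed medium alters staining or scatter, some neutrophils could fall into the neighbouring monocyte region. Routine calibration would not test this, and the error could repeat very well.

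Moving only a tenth of the neutrophils would turn a true 56% neutrophils and 6% monocytes into roughly the printout described. That would badly distort the monocyte zinc coefficient, since about half of that predictor would represent another cell type.

I therefore expect that the digest contains fewer monocytes than one in eight, perhaps about half as many, and correspondingly more neutrophils. I consider this more likely than not, although the size of the error is a guess. I would obtain the regression fractions by flow cytometry on the final suspensions, using CD45, CD14 and a granulocyte marker such as CD15, and use the ADVIA differential only if it agrees across several donors. Because residual red cells and platelets also contain zinc, I would count those in the same suspensions and allow for their contribution before assigning the remainder to leukocytes.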